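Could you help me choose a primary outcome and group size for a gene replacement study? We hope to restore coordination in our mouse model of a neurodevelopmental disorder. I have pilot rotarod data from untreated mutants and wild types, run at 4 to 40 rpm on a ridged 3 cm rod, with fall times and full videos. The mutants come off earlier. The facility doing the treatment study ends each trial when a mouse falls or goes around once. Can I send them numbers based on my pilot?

First rescore your videos for time to first passive rotation, time to fall and rotation count. Split each trial at that rotation, treating rotation-free trials as all walking, and see which portion carries the genotype gap. If it is the earlier portion, coordination is a reasonable target, and you can size the study on that portion's variance and expected rescue. If it is the later one, with mutants riding fewer turns, the facility's rule could remove the very deficit you hope to treat. Have them record all three measures, power on time after the first rotation, and describe the outcome as holding on.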